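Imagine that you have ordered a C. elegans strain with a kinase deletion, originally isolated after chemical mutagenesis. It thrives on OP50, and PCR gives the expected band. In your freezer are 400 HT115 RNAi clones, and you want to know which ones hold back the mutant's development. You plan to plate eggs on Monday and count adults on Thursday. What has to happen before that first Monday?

Most of you would outcross on OP50, repeat the PCR, and begin. But PCR reports on one locus, and a mutation elsewhere may show itself only when the food changes. RB2355 has such a passenger in *chca-1*, a copper importer gene. Worms without that gene look almost normal on OP50, yet develop at about half speed on HT115, with no RNAi involved. On Thursday you would have no adults.

So begin by putting the stock and wild type on both OP50 and empty-vector HT115. Use bleached eggs, because even 1% OP50 in the lawn can conceal the trouble. Time growth to mid-L4 in three replicates of over 50 animals, allowing five days or more.

Next, test an independent allele, preferably a CRISPR deletion in your own wild type. If a comparable null grows normally while your stock lags, suspect the background and consider switching.

If you keep the original, outcross it and establish several homozygous lines. A passenger at recombination fraction r survives n selected meioses with probability (1 − r)^n. Six leave about a 2% chance if it is unlinked, but 74% at 5 cM.

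That is why the next step matters most. Retest every line on pure HT115, with siblings kept on OP50, and choose those that retain your deletion and match the independent allele. Even if every line is slow, linkage could be responsible.

For a persistent delay, try 10 µM copper chloride. Rescue suggests copper deficiency, but supplementing the screen would merely hide the mutation. Map and sequence it, confirm by transgenic rescue, and genotype both loci to pick recombinants.

Now choose your scoring day, compare each clone with the same genotype on empty vector, and confirm hits in the second allele.

This warning rests on one gene in one stock. If both your alleles are slow and restoring the kinase rescues them, you have real biology to include in your baseline.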